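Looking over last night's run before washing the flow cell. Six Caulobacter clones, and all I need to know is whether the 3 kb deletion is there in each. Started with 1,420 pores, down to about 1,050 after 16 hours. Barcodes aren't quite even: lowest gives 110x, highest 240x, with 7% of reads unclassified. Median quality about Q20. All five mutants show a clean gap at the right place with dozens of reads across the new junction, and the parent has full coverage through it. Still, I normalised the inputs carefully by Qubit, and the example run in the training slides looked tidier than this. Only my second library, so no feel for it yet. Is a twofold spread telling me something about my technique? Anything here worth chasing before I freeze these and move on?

Nothing here needs chasing. A twofold spread between barcodes is normal, and good for a second library. Qubit measures mass, so differences in fragment length change how many molecules you add, and barcoding efficiency and bead recovery vary a little too. Training slides tend to show the prettiest run.

- Keeping about three quarters of your pores after 16 hours is healthy.
- Both 7% unclassified reads and a median of Q20 are ordinary for a good run.
- Even your lowest sample, at 110x, has roughly three times the depth you need.
- Clean gaps, dozens of junction reads and an intact parent confirm the deletion in all five mutants.

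Freeze the clones from the cultures or colonies you sequenced, ideally in duplicate, and save the reads with your strain records.

Then wash the flow cell, add storage buffer and keep it at 2 to 8 °C, taking care not to draw air over the array. Run a flow cell check before reusing it, and choose different barcodes next time so that any carryover is easy to recognise. For another deletion check, you can prepare the library exactly the same way and stop once the weakest barcode reaches 30 to 40x, which leaves more life in the cell.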